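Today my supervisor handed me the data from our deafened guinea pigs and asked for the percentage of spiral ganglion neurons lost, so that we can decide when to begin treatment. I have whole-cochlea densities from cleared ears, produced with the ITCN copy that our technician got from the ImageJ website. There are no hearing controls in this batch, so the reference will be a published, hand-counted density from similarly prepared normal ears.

Normally I would calculate loss as 100 × (1 − our density / reference density), but that assumes both numbers are on the same scale. Our copy of ITCN reportedly has its threshold fixed at 0.0 and reads about 1.6 times higher than a human counter. Ears missing over a third of their neurons could look intact, and we might start treatment too late.

I will first see whether the dialog offers a threshold. If it does not, I will rerun the stacks in the UC Santa Barbara version at 0.1. If the stacks are gone, my provisional estimate will be 100 × (1 − 0.63 × our density / reference density). Rerun values get no such multiplier.

I should not lean hard on 0.63, since it has had little validation and may not hold in degenerating tissue. With whatever images remain, I will ask a labmate to count identical areas from each turn blind, and substitute her total divided by the plug-in's total. My summary will name the version, threshold and factor.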